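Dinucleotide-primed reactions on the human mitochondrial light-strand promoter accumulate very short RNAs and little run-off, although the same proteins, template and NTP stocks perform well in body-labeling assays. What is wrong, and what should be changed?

The likeliest problem is the dinucleotide. The LSP transcript begins AAAG, and pAA can slip on the A run to make a ladder, or add G prematurely to make pAAG, a dead end. Replace it with pAAA, the 5′-phosphorylated trinucleotide matching +1 to +3, starting at 10 µM. Although a homopolymer, it extends efficiently and in register. Don't try to anchor the primer by ending it on the G, since pAAG primes poorly.

Also check that you haven't carried over the low concentration of one NTP used for body labeling, since that hinders promoter escape. Use 500 µM each, lowering only ATP if it outcompetes the primer.

Compare pAA and pAAA at your current and raised NTP concentrations on a 20 to 23% denaturing gel. Judge by run-off yield, because end labeling makes normal abortive products look much more prominent.

If neither change helps, verify the primer against your template's start site, or return to body labeling and quantify using the specific activity and labeled residues per transcript.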